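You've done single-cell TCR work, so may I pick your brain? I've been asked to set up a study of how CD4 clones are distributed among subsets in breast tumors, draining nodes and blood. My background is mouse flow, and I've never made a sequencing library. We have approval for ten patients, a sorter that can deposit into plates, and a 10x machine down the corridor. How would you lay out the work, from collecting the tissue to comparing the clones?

I'd use 10x 5' gene expression with paired TCR sequencing on sorted CD4 cells, and have the core make the first libraries. Clone sharing takes thousands of cells to measure, and this gives you each cell's subset and receptor together.

1. Rehearse on PBMCs and spare tissue, then take one patient through to analysis before continuing.
2. Collect tumor, node and 20 mL of blood on the same day. Arrange the node with pathology beforehand, and record its metastatic status and any prior treatment.
3. Mince the tumor and digest for about 30 minutes at 37°C in roughly 1 mg/mL collagenase IV with DNase, checking that CD4 staining survives. Mash the node and isolate PBMCs. Run fresh if scheduling allows, or freeze everything consistently.
4. Hashtag each tissue and sort live CD45+ CD3+ CD4+ CD8-negative singlets through a 100 micron nozzle. Barcoded antibodies to CD25, CD127, CD45RA, PD-1 and CXCR5 help define subsets. If you enrich Tregs or blood memory cells, record the original frequencies.
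5. Aim to recover 5,000 to 10,000 cells per tissue, sorting at least twice that, with viability above 85%. Pool each patient's tissues and split across lanes as needed. Tumor yield will usually be limiting.
6. Sequence about 25,000 read pairs per cell for expression and 5,000 each for TCR and antibodies.
7. Run Cell Ranger, then Seurat with scRepertoire or Scanpy with Scirpy. Remove doublets, which fake sharing, and exclude TCR genes from clustering. Define clones within each patient by paired V and J genes and CDR3 nucleotides.
8. When assigning subsets, keep CD25+CD127+ cells separate from CD25+CD127-low Tregs and CD25-negative conventional cells. They are mostly conventional in blood, but in breast tumors they can resemble activated Tregs and share their clones, so calling them conventional can inflate overlap between lineages. Check their identity in each tumor by comparing FOXP3, CTLA4, CCR8 and LAYN across the three groups.
9. Compare subsets and tissues using Morisita-Horn overlap, including all three pairings of those groups, with downsampling and shuffled labels as checks. Patients are your replicates, and an undetected clone may simply be rare.

Plates with index sorting are better when a tumor yields only a few hundred cells. Freeze spare blood and node pellets too, because bulk TCR beta sequencing can search them far more deeply for your tumor clones.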